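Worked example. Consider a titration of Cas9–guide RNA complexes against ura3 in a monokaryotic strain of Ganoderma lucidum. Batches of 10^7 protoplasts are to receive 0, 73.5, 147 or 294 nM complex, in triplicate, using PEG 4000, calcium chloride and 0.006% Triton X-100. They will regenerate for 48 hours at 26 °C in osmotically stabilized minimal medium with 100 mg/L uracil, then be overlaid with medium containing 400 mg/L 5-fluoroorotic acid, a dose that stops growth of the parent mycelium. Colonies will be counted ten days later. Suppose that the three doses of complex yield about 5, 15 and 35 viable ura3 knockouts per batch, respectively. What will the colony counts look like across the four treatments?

The ura3 enzyme helps convert 5-fluoroorotic acid into toxic nucleotides, so cells that retain it stop growing, while knockouts survive on the supplied uracil. Because the strain is monokaryotic, one disrupted copy is enough. The 48-hour recovery lets cells rebuild their walls and dilute leftover enzyme before selection.

Could unedited cells add to the counts? After two days they are only tiny germlings, facing a dose that stops the parent mycelium, so few if any should become colonies. Spontaneous resistance is also rare. At a rough frequency of one per million to ten million cells, with perhaps 1% of protoplasts regenerating, we expect well under one such colony per batch. That background would be shared by all treatments and visible on the zero-dose plates.

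The counts should therefore be about 0, 5, 15 and 35 colonies per batch at 0, 73.5, 147 and 294 nM, respectively. Replicates will scatter by a few colonies, somewhat more at the top dose, but the rise with dose should be clear.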